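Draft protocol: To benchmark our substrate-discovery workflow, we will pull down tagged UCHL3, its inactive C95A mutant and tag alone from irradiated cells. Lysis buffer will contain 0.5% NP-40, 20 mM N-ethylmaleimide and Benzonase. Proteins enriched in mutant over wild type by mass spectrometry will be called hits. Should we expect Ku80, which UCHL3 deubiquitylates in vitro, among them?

Comments: Loss of ubiquitin during lysis is already addressed by the N-ethylmaleimide. However, hits are defined by a single stereotype, and a definition like that erases real cases of any other kind. Confidence filters in nanopore methylation sequencing similarly remove many promoter sites, probably because those sites nearly always read ambiguously.

Here the stereotype is that substrates stick to dead enzyme, and Ku80 happens to do the opposite. It binds wild type and is lost from C95A, whose active site is probably plugged by free ubiquitin. Expect it to be rejected, which you might wrongly blame on instrument sensitivity. Revise as follows.

1. Blot pilot pulldowns for ubiquitin, including 8–17 kDa. Strong mutant-specific bands there warn of plugging.
2. Call hits from wild type versus tag as well as mutant versus tag.
3. Keep consistent wild-type-only binders as candidate substrates, and look for Ku80 among them.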